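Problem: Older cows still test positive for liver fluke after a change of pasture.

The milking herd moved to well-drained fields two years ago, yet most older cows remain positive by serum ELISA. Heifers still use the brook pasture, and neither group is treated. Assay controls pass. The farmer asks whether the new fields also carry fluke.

Untreated heifer infections can apparently keep many cows seropositive for years, so these results do not implicate the new fields. Plot numerical antibody values against age and add faecal tests. Modest, falling values with few eggs suggest persistence, whereas consistently high values with strong coproantigen and several shedders suggest reinfection. Evidence for these patterns is limited, so confirm by testing initially negative cows again at housing. Blame the new fields only if those cows seroconvert without other exposure, including dry-period grazing.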